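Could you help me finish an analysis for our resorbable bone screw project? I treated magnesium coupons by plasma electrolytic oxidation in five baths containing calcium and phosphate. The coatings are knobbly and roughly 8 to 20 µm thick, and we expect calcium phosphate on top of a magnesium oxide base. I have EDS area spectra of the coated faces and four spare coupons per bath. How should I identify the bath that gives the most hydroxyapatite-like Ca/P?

Keep all five baths in contention until you have measured polished cross-sections. Your area spectra blend everything the beam reaches, and the software treats your knobbly surface as flat. On anodized titanium, face-on Ca/P can exceed the section value by up to about 0.5, and the difference is variable enough to change the winner. Your coatings invite the same problem. Here is what I would do.

1. Record thin-film X-ray diffraction patterns for every bath before cutting, and save your existing spectra.

2. Cut the spare coupons at right angles to the coating and mount them in conductive resin. Grind, polish with diamond, and finish with colloidal silica. Magnesium corrodes in water, so choose water-free lubricants and suspensions where possible.

3. Image each section, measure its layers, and make sure the outer edge has not broken away.

4. Acquire at least three separate line scans per bath, preferably on different coupons, running from the metal out through the coating. Use 12 kV, 5,000–10,000× and about three points per micrometer.

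5. Find the outer layer, where magnesium falls and calcium and phosphorus plateau. The surface lies where those two drop into the resin.

6. Average the outermost 2 µm, leaving out voids and resin. Take particular care here, and narrow the window if it touches the oxide base.

7. Divide mean calcium atomic percent by mean phosphorus atomic percent for each scan. Report each bath's mean and spread across scans, since adjacent points overlap and are not replicates. Rank the baths by closeness to 1.67.

The support for this approach is limited agreement with diffraction on titanium, so check that your own patterns back the ranking. A mixture can hit 1.67 by chance, tricalcium phosphate gives 1.5, and carbonated apatite can run above 1.67. Infrared spectroscopy will reveal carbonate. Publish the face-on ratios too, because polishing may remove soluble calcium salts.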